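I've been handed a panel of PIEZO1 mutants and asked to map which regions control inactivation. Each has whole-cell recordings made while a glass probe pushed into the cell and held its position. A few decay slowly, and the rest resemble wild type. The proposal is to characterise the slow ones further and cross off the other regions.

The probe held position, which doesn't hold force. Cells relax, so deactivation could give even a badly impaired mutant a wild-type decay. I can't cross anything off yet. I'll make cell-attached pressure clamp my primary assay, negatives included. I need peak/end current over 500 ms of near-saturating suction, plus the fraction of a −60 mmHg response surviving 500 ms at −20 mmHg. Only mutants matching wild type on both count as normal. Other labs' experience varies, so I'll check the masking here by comparing both stimuli on a known impaired mutant.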